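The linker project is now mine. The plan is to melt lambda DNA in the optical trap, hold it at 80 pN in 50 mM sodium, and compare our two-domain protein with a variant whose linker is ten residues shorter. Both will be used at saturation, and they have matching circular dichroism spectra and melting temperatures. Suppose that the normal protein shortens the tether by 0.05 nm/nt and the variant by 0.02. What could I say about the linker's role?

People will ask whether the variant is misfolded, but the matching spectra and stability answer that well enough.

I'm more bothered by an assumption in the readout, that the number of load-bearing pieces stays constant. With a dangling piece available, anything that splices it in relieves the piece already working. Length then reports how the force is divided, as well as what shape the pieces have.

Melted lambda usually still carries its complementary strand, dangling in just this way. Two domains might hold one strand each, or oligomers might span them, and a shorter linker could hinder either. I'd be announcing that the linker controls DNA bending when it might only affect bridging, and I'd be overstating the bending for both proteins.

The arithmetic supports that worry. Complete coupling lowers each strand's tension from 80 to 40 pN, which removes about 0.05 nm/nt without compacting anything. The normal protein's value would therefore probably be load sharing, and the variant's could be a partial version of it. I could say only that the linker affects the shortening of melted duplex.

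To say more, I'll calculate x(80) − x(40) from bare ssDNA in our buffer, then run both proteins on a tether whose second strand has been digested away. I'll confirm saturation there and work down from 80 to 10 pN, where real compaction should be larger. I'll assign the linker a role in conformation only if the difference persists on that tether.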